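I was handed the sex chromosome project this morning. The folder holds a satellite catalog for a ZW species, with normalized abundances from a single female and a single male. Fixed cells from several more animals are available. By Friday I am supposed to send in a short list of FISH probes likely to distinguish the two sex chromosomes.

What would sorting by female/male ratio tell me? It only compares totals. A W block could disappear among autosomal copies, and a change of arm wouldn't register. My top hit, however large its excess, might be one female's oversized autosomal array.

I'll therefore save at least half my order for very abundant and middling tandem families, whatever their ratios. Biased families get the rest, biggest first, though I'll keep scarce ones with ratios of 2 upward or no male reads, since they might mark W alone. Half is a judgment call, so slides from several animals of each sex must decide.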